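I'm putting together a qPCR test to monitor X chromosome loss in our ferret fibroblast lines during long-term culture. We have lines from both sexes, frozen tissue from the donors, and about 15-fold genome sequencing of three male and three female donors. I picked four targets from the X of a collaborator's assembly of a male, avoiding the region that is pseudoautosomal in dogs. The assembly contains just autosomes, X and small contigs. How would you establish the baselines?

Start by finding out whether healthy females carry those four targets. Although no Y is listed, long stretches of it may have been joined to the X or an autosome, and the dog boundary says nothing about that. Such a target would be blank in female lines, while in male lines it would report Y loss as X loss.

Use the donor reads, since cultured cells may already have changed. Divide each donor's coverage by its autosomal average, leaving in sites without reads. Then calculate mean female over mean male depth in windows along all chromosomes. A single figure for the X would look normal despite a misplaced block.

Keep targets in regions near 2, and put your reference in an autosomal region near 1. Regard anything below about 0.3 as candidate Y, check that all six donors agree, and confirm male-only amplification from the frozen tissue.

Mismapping can lift true Y above 0.3, so test the retained targets too. Your baseline should be a normalised Ct about one cycle earlier in female donors.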